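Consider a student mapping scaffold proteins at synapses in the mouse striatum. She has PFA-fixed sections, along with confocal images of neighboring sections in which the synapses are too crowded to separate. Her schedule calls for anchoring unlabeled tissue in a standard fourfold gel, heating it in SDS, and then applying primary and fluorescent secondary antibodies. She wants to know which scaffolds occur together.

Her schedule is sound. Softening endangers measurements of dye already bound to protein, because the two can escape together. Such brain sections can instead be lightly anchored in high-acrylamide, low-acrylate gel and doubled in water unsoftened, though success varies between laboratories and needs checking locally.

Here the labels arrive afterward, so there is no dye to lose, and fourfold swelling requires softened tissue. She should denature as planned, wash out the SDS, stain with antibodies that recognize denatured protein, and expand in water, examining one section for tears and staining quality first.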